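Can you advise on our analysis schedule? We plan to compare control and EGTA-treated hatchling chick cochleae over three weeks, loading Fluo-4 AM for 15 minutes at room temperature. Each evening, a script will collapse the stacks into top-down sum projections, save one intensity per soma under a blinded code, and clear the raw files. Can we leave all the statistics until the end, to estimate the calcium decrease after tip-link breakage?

The statistics can wait, but that nightly projection adds different depths together irreversibly. If just one layer responds, the others reduce its apparent response, and no later test can recover it. Microbiologists lose information this way when they dissolve all the stain in a biofilm well: a thick surface ring can conceal a change in the film below.

Your equivalent of the ring is the upper soma. Its fluorescent puncta outlast the tip links, most likely because organelles have captured dye, and room-temperature loading only lessens this. Should they provide half the control signal, a true treated-to-control ratio of 0.5 would be saved as 0.75. You would finish with a precise underestimate.

Keep the stacks, and use the first session to plot intensity along control and treated cells. Then have the script measure only the lower half of each soma, ending just inside the basal pole. If puncta extend past the midpoint, lower the boundary for every group. Save those mean intensities and normalise to matched controls. You can then run the statistics at the end, expecting a decrease of about half.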